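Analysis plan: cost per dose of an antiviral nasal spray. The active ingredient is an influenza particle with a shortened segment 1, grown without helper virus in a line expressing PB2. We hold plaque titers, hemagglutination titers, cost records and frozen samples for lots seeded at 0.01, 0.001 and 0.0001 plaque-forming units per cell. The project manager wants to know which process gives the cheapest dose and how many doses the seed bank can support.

The obvious calculation divides cost by plaque yield. However, the producer line supplies PB2, so particles lacking the therapeutic segment should count too. They probably multiply under sparse seeding, which can leave titers normal and suppression over tenfold weaker. We will therefore define a provisional dose as the volume giving a fixed reduction in plaque-forming virus, using non-complementing cells challenged at multiplicity 0.01. Replicate RT-qPCR of the deletion junction, divided by the mean of segments 5 and 8, will support this. Costs and seed forecasts will use those doses, pending confirmation in animals.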